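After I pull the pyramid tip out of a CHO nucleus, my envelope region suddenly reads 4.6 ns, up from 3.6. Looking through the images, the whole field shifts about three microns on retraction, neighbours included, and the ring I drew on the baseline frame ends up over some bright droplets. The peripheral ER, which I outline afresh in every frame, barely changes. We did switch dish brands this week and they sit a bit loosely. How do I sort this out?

The jump is almost certainly a motion artefact. The loose dish slides when you retract, and your fixed ring ends up measuring the droplets, whose bright signal dominates the fit. Neighbouring cells moving too, and the redrawn ER staying steady, both support that. To confirm it, measure those droplets in the baseline frame. They should already read around 4.6 ns or higher.

You can probably rescue the data. Register the intensity images by translation, using the unpoked neighbours as the reference, then move the ring by that offset and refit from the raw photons. Check the outline in every frame, since the nucleus can also change shape, and exclude droplets with the same rule before and after the poke. Drop any frame acquired during the slip, and any cell where the focus changed or the droplets can't be separated from the rim. Go back over everything recorded since the dish change, because smaller shifts will be less obvious.

For the next run, the easiest fix is the old dish brand. Otherwise, hold the new ones with spring clips or a properly fitting adapter, or put a few dabs of dental wax around the outside edge, keeping the base flat. Make sure that no tubing is tugging on the dish and that the cantilever holder clears the rim, since the new walls may be taller or narrower. Let it settle on the stage for about ten minutes.

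Before collecting data, run a full approach and retraction over bare glass, then on a spare cell, while watching the neighbours. They should stay within about a pixel. If a clamped dish still moves, check that the stage insert is tight and the objective isn't pressing on the glass, and withdraw with the piezo alone until imaging is finished.

Any change left in a correctly placed, droplet-free ring may be real, so compare it with an unpoked neighbour analysed the same way. Withdrawing a pyramid from a deep poke may itself stress the envelope, so a small remaining rise needn't mean that your correction failed.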